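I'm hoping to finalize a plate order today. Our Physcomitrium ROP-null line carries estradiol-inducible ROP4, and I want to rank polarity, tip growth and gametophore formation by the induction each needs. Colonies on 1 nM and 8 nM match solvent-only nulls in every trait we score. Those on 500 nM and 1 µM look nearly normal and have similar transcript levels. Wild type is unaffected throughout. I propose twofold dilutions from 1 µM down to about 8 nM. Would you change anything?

I would keep your series. Some XVE/LexA moss lines pass through all their developmental transitions below 1 nM, and those need tightly packed doses down to about 0.02 nM. Such a line would already look different from the null at 1 nM. Yours is still null at both 1 and 8 nM, so the changes you want lie within the range you chose.

Pour 1,000, 500, 250, 125, 62.5, 31.3, 15.6 and 7.8 nM, along with a zero plate, keeping the solvent equal throughout. Preculture at a dose that gives healthy filaments, make protoplasts, and let them regenerate for two days before distributing them across the plates.

After five days, record cell shape and subapical cell length, and note which colonies have growing tips. Then move colonies to ammonium-free medium at their existing doses and count gametophores at four weeks.

List the three processes in order of the lowest concentration at which each appears. Present those concentrations as specific to this line, since another insertion site could respond quite differently.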